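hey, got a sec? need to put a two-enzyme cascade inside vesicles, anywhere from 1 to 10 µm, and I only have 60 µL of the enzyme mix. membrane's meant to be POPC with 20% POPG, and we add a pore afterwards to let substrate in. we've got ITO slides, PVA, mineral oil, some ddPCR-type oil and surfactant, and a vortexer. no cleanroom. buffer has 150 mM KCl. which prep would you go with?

I'd use emulsion transfer with your mineral oil, since it tolerates salt and encapsulates tiny volumes efficiently.

Dry the lipids and dissolve in oil at 0.5 mg/mL. Layer 200 µL over 500 µL of buffer containing 200 mM glucose and leave for 30 to 60 minutes. Vortex 10 µL of enzyme mix containing 200 mM sucrose into another 300 µL of lipid oil for 30 seconds, longer for smaller vesicles. Layer that on, spin at 2,000 g for 10 minutes, remove the oil, collect the pellet with a fresh tip and wash twice.

Match inner and outer osmolarities, counting any glycerol in the enzymes, and rehearse with dye, including the pore step. If residual oil hinders the pore, fall back on PVA swelling, though it captures less enzyme. Fusing small vesicles inside droplets in your ddPCR oil needs Krytox, Mg²⁺ and perfluorooctanol, and might enrich POPG beyond 20%, so check the finished composition if you try that.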